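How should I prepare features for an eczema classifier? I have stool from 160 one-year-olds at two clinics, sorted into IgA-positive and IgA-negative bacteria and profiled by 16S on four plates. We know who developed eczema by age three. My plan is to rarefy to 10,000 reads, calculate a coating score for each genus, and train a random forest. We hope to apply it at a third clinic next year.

Before rarefying, add this column to your metadata for every child: rel_depth = log2(IgA-positive reads / IgA-negative reads). Equalizing counts does not necessarily remove that ratio's influence on coating scores. If it happens to track eczema, your forest could learn a sequencing quirk, pass cross-validation, and fail at the next clinic. Evidence on the strength of this influence is limited, so work through the following checks.

1. Display rel_depth by outcome, plate and clinic. Little overlap between outcomes means that you need more evenly sequenced pairs before claiming a biological predictor.

2. Subsample as planned. With pos and neg as relative abundances plus a pseudocount, each feature is −(log pos − log neg)/(log pos + log neg). Remove genera undetected in 75% or more of the children on any plate.

3. Use PERMANOVA on Euclidean distances between feature profiles to assess rel_depth and plate, followed by eczema. Restrict permutations to within plates.

4. Screen genera with score ~ eczema + rel_depth + plate + clinic + age + sex, controlling the false discovery rate. Bootstrap the survivors and require a consistent sign across plates. Running ComBat is no substitute for including the ratio.

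5. Refit without rel_depth to see which associations depend on leaving it out. Also repeat the fit with zeros excluded, and with log2(pos/neg) using a half-read pseudocount. A tiny pseudocount can make one stray read outscore a true twofold enrichment.

6. Train on the features that hold up, doing all filtering and selection inside the training folds. Then check whether held-out predictions still distinguish children with similar rel_depth, since the retained scores may carry some depth signal.

Real coating differences can also produce uneven libraries. See whether the ratio follows the sorter's cell yields and IgA-positive percentages, and publish the associations with and without the covariate.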